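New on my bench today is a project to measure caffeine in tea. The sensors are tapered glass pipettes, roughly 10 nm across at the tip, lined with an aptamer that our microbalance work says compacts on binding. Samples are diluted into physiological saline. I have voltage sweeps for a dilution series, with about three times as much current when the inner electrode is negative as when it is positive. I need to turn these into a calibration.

The smaller current is the one I want. Compaction crowds the DNA's charge, which sharpens rectification, and it is also thought to hinder ions crossing the layer. Both changes reduce the weak, positive-bias current. On the strong side they pull against each other, so a working sensor could look dead there.

I'll plot fractional change from blank near +0.5 V and expect caffeine to lower it, whereas an expanding aptamer would raise it. Cancellation isn't guaranteed for a new aptamer, so I'll plot the negative side too as a check.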